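A scattering specialist would naturally assume that oil meets water at one blurred boundary. With sugar surfactants, that model can fit neutron data well yet overstate the boundary's area, probably because the surfactant heads make an additional layer.

An air chemist might similarly drop gas combustion as a trivial source of airborne carbon. The estimate for garbage burning can then rise substantially, probably through marker compounds that both emit. In each case, an apparently harmless omission seems to resurface in another quantity.

Exercise.

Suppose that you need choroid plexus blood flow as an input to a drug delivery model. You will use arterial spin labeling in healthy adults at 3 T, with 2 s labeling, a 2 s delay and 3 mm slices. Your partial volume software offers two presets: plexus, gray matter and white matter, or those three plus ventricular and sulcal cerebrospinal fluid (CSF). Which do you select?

Solution. The first preset asserts that part of each voxel contributes nothing, and a fit can honour a false zero only by shifting signal elsewhere. CSF matches the extra layer and the gas, since labeled water enters it and decays slowly. Plexus flow matches the overstated area and garbage share, so the drug model would predict too much delivery.

Select the second preset. Giving the plexus its own column does not account for the fluid around it. Omitting CSF raises plexus estimates by roughly 30%, more with long timings, and cortical ones by about 10%. Solve for all the fractions over a local kernel, and pass on the flow calculated from the plexus term. Do not use the CSF coefficient as the model's blood–CSF transfer rate, because it includes arterial signal.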